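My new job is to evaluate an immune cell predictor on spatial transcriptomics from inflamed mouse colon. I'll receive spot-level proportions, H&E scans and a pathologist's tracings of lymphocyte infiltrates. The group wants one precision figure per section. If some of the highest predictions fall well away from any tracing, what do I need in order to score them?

I need someone to look at that tissue. In breast cancer, tracings can omit entire immune infiltrates, making correct predictions count as false positives. For mouse colon I'll treat their completeness as unknown. Traced regions stay positive. I'll shuffle H&E crops of the strong untraced predictions with as many random spots from the same section, plus traced spots, and have a second pathologist score infiltration 1–3 without knowing which is which. Candidates outscoring the random spots would point to gaps in the tracings. I'll book that reading before entering any of these predictions as errors.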